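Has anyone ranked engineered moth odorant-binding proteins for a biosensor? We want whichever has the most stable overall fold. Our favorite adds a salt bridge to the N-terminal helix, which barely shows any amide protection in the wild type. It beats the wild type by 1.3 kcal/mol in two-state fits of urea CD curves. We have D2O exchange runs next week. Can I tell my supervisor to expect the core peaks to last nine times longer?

Best answer: Tell your supervisor they may last barely longer, with ninefold the optimistic limit. You reinforced a wobbly helix, which can move the CD curve without making the core open much less often. A tidy two-state fit won't expose that.

Use matching time points built around the wild type's core half-life, plus a few late ones. Assuming EX2, rank candidates by RT ln(k_wildtype/k_variant) for the slowest amides. This pattern is not widely documented, so also collect very early spectra to see whether protection rises mainly around your salt bridge.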